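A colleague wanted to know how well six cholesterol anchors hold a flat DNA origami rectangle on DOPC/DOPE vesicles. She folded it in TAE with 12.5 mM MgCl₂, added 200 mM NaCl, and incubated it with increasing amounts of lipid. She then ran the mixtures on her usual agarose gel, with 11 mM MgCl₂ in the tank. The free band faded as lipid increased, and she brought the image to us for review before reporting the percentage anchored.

That percentage may be too high, because magnesium bridges DNA to zwitterionic headgroups without any cholesterol. Her added NaCl is no safeguard, since sodium disperses in the wells while magnesium arrives from the tank.

She should repeat the experiment with magnesium removed from the origami, vesicles, gel and running buffer. Five 400 µL washes on a 100 kDa filter will exchange the rectangles into 50 mM HEPES, 500 mM NaCl, pH 7.6, where sodium can keep them folded. After confirming their shape by AFM, she should incubate them for about an hour with vesicles made in that buffer. The gel should be 1.5% agarose, cast and run in magnesium-free 0.5× TAE, at 65 V for 90 minutes in ice water.

The bound fraction is 1 − I/I₀, where I and I₀ are the free-band intensities with and without lipid. Results differ between laboratories, so she must check the approach on her own material. Anchor-free rectangles should stay unshifted at the highest lipid concentration, while anchored ones give a defined band that shifts progressively.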